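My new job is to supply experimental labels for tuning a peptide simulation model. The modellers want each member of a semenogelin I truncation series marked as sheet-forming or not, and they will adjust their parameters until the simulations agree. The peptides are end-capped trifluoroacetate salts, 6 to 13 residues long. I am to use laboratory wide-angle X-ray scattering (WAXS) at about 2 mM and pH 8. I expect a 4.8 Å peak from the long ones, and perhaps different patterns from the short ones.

Any wrong label I supply will get built into the model, so I need to be careful about what counts as “no.” In these conditions, fragments of about 7–9 residues can form β-sheet fibrils while showing a peak near 6 Å and no apparent strand reflection. Labelling by the 4.8 Å peak could put the threshold about three residues too high. The modellers would then be tuning away sheets that really exist.

The labels should therefore come from amide I infrared, measured on the material that I put in the X-ray beam.

First, I will convert the peptides to chloride salts, because trifluoroacetate obscures amide I. Next, I will prepare each once in D₂O and divide it for same-day infrared and WAXS, checking that aggregates sit in the beam. Comparing a chloride sample in D₂O with an older trifluoroacetate sample in H₂O would leave open whether they had the same structure. One divided sample shares its concentration, acidity, counterion and age.

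I will score a strong, narrow band near 1620 cm⁻¹ as β-sheet, and absorption at 1640–1660 cm⁻¹ alongside it will not cancel that. I must also look at 1630–1635 cm⁻¹, where less extended sheets can absorb.

Fibrils get their own column, filled in from cryo-electron microscopy or small-angle scattering, since neither tells me secondary structure.

Then I will list the WAXS spacings using d = 2π/q. Should a 4.8 Å peak turn up in a fragment that lacked it in another run, I will suspect sample preparation or weak signal.

The modellers may want 6 Å as a target distance between sheets. Stacking is one possible source, but so is another lattice spacing or a coexisting crystalline form, so I will tell them not to fit to it.

Every fragment with fibrils and the sheet band will go to them as sheet-forming, with “no detectable 4.8 Å reflection” noted where it applies.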